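# Choosing an actin reporter for migrating cells

In migrating Drosophila pupal fat body cells, GMA-GFP and Utrophin-GFP can change speed while labelling actin well. Choosing a reporter by image quality can therefore bias your baseline. LifeAct-GFP can label these cells with no detectable effect on speed, although a small one remains possible.

Utrophin-GFP can slow cells and produce a dense, unusually stable actin meshwork, along with circular actin structures deeper inside the cell. Stabilization may explain the slowing. GMA-GFP can change speed without producing those structures, for unknown reasons. Either effect could instead reflect the fly line's expression level, insertion site or genetic background.

## Procedure for pupal fat body

1. Label actin with UAS-LifeAct-GFP under Lsp2-Gal4 at 25°C, rather than GMA-GFP or Utrophin-GFP. It reveals cortical actin waves, but expect to score them by eye because of non-cortical signal.
2. For a workable, two-dimensional speed measurement independent of actin labelling, add NLS-mCherry. Film nuclei by widefield microscopy every 5 minutes for 3 hours, starting 16 hours after puparium formation.
3. Track nuclei automatically, correct or delete faulty tracks, and keep those lasting 1.5–3 hours. Average speeds within each pupa.
4. Match body region and frame interval between groups. Abdominal cells move more slowly than head or thoracic cells, and longer intervals give lower measured speeds.

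## Other cells and lines

Any actin-binding probe may alter actin-driven behaviour, and a good image cannot show that behaviour is unchanged. The preference for LifeAct-GFP applies to one line per reporter under the conditions above. It shouldn't be assumed for another cell type, line or expression level, since LifeAct perturbs actin in some systems. Take it as your first candidate, and check it if your conclusions depend on speed.

Track an independent marker with and without the reporter, ideally in siblings, using animals as replicates. Keep the reporter if the confidence interval excludes a bias large enough to matter, and add animals if it is too wide. If speed shifts, try lower expression or another reporter and retest, or take speeds from reporter-free cells.

## Deciding

Choosing by image quality is fine when you are only marking cells and will conclude nothing about movement, shape or actin organization. If you need only speeds, use a nuclear marker alone. For fixed images, stain reporter-free tissue with phalloidin. If you need live actin and speeds together, use LifeAct-GFP. Unless your line has already been checked in your cell type, compare it with reporter-free cells before reporting speeds.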